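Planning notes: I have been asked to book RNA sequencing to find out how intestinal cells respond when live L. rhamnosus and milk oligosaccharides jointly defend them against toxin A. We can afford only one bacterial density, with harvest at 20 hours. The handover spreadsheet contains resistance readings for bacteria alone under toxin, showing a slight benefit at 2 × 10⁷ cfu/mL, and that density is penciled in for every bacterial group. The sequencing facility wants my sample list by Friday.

That density was chosen without oligosaccharides. The combination may peak a hundredfold lower and do nothing above 10⁷ cfu/mL, so I could end up sequencing unprotected cells.

Before booking, I'll measure resistance under toxin across tenfold inocula from 10³ to 10⁸, testing each component and both together. I expect roughly 10⁵, though evidence is slim. I'll sequence wherever joint protection reproducibly exceeds the summed separate effects most. I can't shortcut this with pH, since protective wells may reach 5, or with unchallenged resistance, which can look normal despite overdosing.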